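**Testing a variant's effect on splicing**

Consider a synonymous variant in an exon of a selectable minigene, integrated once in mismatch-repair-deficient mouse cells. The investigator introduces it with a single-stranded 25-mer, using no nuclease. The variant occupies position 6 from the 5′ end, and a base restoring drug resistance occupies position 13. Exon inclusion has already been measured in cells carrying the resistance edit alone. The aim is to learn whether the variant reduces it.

A hasty comparison of pooled resistant cells could declare the variant harmless when most of those cells never received it. The oligo's first six to eight nucleotides are usually lost, apparently to an endonuclease acting after annealing, while the selected base survives.

The remedy is to protect the backbone directly on the inward side of the variant. For a change at position k, make the three linkages from k to k+3 phosphorothioate, here 6–7, 7–8 and 8–9. Keep the variant as DNA, make position 13 a locked nucleic acid, and leave the other linkages as phosphodiesters. Location is decisive. Protecting the 5′ tip does nothing against an internal cut, and shifting the block inward leaves the variant attached through cleavable bonds.

This rescue is established only for position 5 at one reporter, so pilot protected and plain versions. Plate generously, sequence colonies, and compare resistant colonies per cell multiplied by the doubly edited fraction. Then measure exon inclusion only in clones confirmed to carry both changes.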